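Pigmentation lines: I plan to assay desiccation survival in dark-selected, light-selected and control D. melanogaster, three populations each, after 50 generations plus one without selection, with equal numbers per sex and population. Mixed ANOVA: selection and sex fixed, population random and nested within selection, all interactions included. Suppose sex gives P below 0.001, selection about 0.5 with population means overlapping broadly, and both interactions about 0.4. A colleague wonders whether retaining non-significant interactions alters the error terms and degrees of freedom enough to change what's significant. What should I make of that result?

Each fly's survival time feeds into one of eighteen population-by-sex means, leaving individual and vial scatter in the residual. Averaging over sex gives nine population means, and these carry the selection comparison. Selection is therefore tested against populations within selection, on 2 and 6 degrees of freedom. Because your design is balanced, dropping interactions changes neither of those mean squares.

The sex differences within populations take another route. Sex and sex-by-selection are tested against sex-by-population, on 1 and 6 and on 2 and 6 degrees of freedom. Your colleague is right that pooling this term with the residual would change their denominator and increase its degrees of freedom. However, P near 0.4 means the mean squares being pooled are similar. Sex already has an F above 35 and sex-by-selection an F near one, so neither would cross the threshold. Only removing population itself could plausibly manufacture a selection effect, by treating flies as independent replicates of selection.

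Keep the full model and read it as it stands. The sexes differ in desiccation survival, with no evidence that pigmentation selection changed either survival or the sex difference. Report the selection contrasts with confidence intervals, since three populations per regime can leave modest effects undetected.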